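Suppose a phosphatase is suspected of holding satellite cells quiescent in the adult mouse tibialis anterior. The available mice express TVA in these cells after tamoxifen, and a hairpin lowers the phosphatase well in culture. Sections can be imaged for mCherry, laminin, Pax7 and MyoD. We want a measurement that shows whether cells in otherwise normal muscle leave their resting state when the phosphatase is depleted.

Despite favoring dividing cells, RCAS given repeatedly through the bloodstream can label scorable numbers of TVA+ satellite cells. Injury, which itself activates them, can therefore be omitted. Starting three days after tamoxifen, give three daily tail-vein doses of concentrated mCherry-shRNA RCAS, then wait three weeks.

Undisturbed cells keep resting, so scrambled-labeled cells should be over 95% Pax7+ and under 5% MyoD+. Activated cells gain MyoD or fuse, coloring fibers. Since labeling scales with infection, compare MyoD+ fractions and this ratio:

Activation index = mCherry+ fibers / mCherry+ single cells.

Success differs among laboratories, so measure labeling in a pilot.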